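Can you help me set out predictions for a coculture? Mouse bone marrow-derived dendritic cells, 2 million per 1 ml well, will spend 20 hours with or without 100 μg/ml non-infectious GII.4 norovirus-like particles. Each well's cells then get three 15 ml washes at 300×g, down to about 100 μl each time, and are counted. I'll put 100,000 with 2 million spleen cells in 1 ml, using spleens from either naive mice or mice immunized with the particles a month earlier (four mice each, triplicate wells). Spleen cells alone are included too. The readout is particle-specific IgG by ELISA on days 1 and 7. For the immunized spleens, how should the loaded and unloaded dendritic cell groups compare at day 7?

Pulse-and-wash methods assume that unbound antigen stays in the supernatant, as soluble proteins do, so it is worth checking that for particles. Yours are only about 40 nm across and will not pellet appreciably at 300×g. Three roughly 150-fold washes reduce 100 µg to about 30 pg, and you transfer around a twentieth of that. A few picograms per millilitre is unlikely to drive much recall or mask antibody in the ELISA. Aggregates or cell-bound particles could carry over more, but cell-associated antigen is part of what loading means.

The other requirement is that B cells see intact antigen, since peptide presentation alone mainly stimulates T cells. Dendritic cells can retain and hand over native antigen, and these stable, repetitive particles are well suited to that. The immunized spleens supply both memory B cells and helper T cells.

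I would therefore predict clearly more particle-specific IgG with loaded than unloaded dendritic cells at day 7. Unloaded cultures should be near spleen cells alone, possibly with some IgG from existing plasma cells and nonspecific support. The gap should be small or absent on day 1, and naive cultures should stay near background.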